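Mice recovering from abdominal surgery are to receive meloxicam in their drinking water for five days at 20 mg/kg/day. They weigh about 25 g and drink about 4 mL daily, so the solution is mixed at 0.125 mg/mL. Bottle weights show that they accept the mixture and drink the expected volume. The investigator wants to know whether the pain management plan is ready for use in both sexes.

**1. Do the bottle weights establish continuous coverage?**

No, they establish only the daily total. Mice drink mainly in darkness, and meloxicam's half-life in mice is about 2.3 hours. Without further intake, the fraction remaining is 0.5^(hours ÷ 2.3), or 16% after six hours and 3% after twelve. Expect daytime levels below the estimated therapeutic range. That range comes from dogs and cats, so daytime pain is plausible but unproven.

**2. Would a stronger solution help?**

It would clear just as quickly and risk more injury. Five days at 20 mg/kg/day can already inflame the stomach and intestine and cause serious illness, particularly in females.

**3. What should the investigator do?**

The investigator should change the drug or route with a veterinarian and cover surgery and early recovery separately. Carprofen is better supported in water, although its efficacy needs confirming for this operation. Any untested regimen needs stomach and small-intestine histology in both sexes, plus plasma sampling at the ends of the dark and light phases, early and late in treatment.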